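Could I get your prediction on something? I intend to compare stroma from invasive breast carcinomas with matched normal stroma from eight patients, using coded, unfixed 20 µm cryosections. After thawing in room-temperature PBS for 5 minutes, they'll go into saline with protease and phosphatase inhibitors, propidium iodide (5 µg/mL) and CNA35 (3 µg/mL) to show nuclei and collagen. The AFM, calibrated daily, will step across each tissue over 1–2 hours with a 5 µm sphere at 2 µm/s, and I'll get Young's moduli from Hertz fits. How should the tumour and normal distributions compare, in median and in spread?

What catches my eye is unfixed tissue sitting in saline for up to two hours, since any softening would make late positions read lower than early ones. Could that be large enough to matter? Stromal stiffness comes mainly from cross-linked fibrillar collagen, which is very stable over hours at room temperature, and you have protease inhibitors present. Freezing has already killed the cells, so there's no active contraction to fade during the scan. Both tissues also get the same handling. To hide a severalfold difference, the tumour matrix would have to lose most of its stiffness while the normal matrix held up, and I can't see that happening here.

So I expect the tumour stroma to have the higher median, roughly one to a few kilopascals against a few hundred pascals for normal stroma. It should also be much more widely spread, with a long stiff tail from dense, aligned collagen and soft patches that overlap the narrower normal distribution. Most of your eight pairs should show that same shift.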